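A hasty reader would take zero seconds on a rotating rod to mean that a rat with a spinal injury cannot balance or step. Yet many such rats simply make no attempt. Staying on takes willingness as well as ability, so entering every refusal as zero understates recovery.

An unbroken nerve fibre is just as easily misread. In young adult worms making human APOE4, egg-laying neurons malfunction while generally remaining alive and continuous. Their axons acquire odd bends, for reasons nobody knows, and a tally of breaks and lost cells passes them as healthy.

Both tests demand something beyond the property under study, and so report too little of it.

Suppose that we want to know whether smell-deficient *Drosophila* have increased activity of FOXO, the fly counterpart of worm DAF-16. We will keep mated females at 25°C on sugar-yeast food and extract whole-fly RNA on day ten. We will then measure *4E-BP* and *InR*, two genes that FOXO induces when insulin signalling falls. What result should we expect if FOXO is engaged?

This assay demands that FOXO respond to sensory loss with the same genes that it uses when insulin is low. FOXO activity is like the rat's ability, and induction of this pair like its willingness to perform. The genes may rise, but they could stay flat and lead us to dismiss FOXO wrongly. Repeating the same assay would not expose the mistake.

Worms supply the precedent. The sensory mutant *daf-10* largely owes its longevity to DAF-16, yet young adults do not induce the standard reporters *sod-3* and *mtl-1*. Mostly, repressed targets fall. The cause is unknown, and the pattern is only a possibility in flies, so check as follows.

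1. Profile RNA genome-wide in at least three biological replicates, matching food and microbial conditions.
2. Test increased and decreased genes separately against several fly FOXO target lists.
3. Retain repressed candidates even if they have other regulators.
4. Measure the sensory mutation's effect on them in normal and *foxo* null backgrounds. Call a change FOXO-dependent only if it shrinks in the null, with a significant interaction in a two-way ANOVA.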